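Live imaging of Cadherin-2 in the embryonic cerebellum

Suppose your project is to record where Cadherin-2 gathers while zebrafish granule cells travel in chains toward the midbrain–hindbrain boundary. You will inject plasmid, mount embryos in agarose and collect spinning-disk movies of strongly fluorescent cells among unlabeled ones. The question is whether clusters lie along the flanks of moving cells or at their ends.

1. Delete EC2–EC4 and exchange the tail for mCherry, preserving the remainder. Bright cells migrate with this combination, and neither edit is established as adequate by itself. Ectodomain-deleted protein that keeps its tail blocks chain entry when abundant. Limited evidence suggests full-length fusions arrest cells too.

2. Express mosaically, heat-shocking near migration onset. This leaves internal controls, and tolerance under constitutive promoters cannot be assumed.

3. Counterstain membranes to reveal neighbors and distinguish surface clusters.

4. Film bright and non-expressing cells together, comparing departure, chain formation and direction. Include the tail-bearing dominant negative to demonstrate disruption. Speed and elongation are insufficient because both survive Cadherin-2 loss.

5. If bright cells halt or wander, try less expression and refilm, because the adjustment needs its own test.

6. Check colocalization and co-immunoprecipitation with differently tagged full-length cadherin, since normal movement says nothing about association.

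7. Map clusters only after step 4 passes. Call them reporter clusters, because agreement with native Cadherin-2 has not been shown.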